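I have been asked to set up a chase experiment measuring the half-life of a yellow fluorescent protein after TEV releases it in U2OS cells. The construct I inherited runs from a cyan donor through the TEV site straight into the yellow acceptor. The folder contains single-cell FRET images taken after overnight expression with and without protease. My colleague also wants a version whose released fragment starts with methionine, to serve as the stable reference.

Before fitting any decay, I need to know whether the yellow protein has actually been released. This site touches a folded domain, so most of it could still be intact by morning. Methionine just after the cut could nearly stop cleavage, despite being tolerated in vitro. My stable reference would then report the lifetime of the uncut fusion.

I will correct the efficiencies for bleed-through and direct acceptor excitation, then compute R = E(with protease)/E(without protease). About 1 − R has been cut. If R is large and still falls with more protease plasmid, the chase must wait.

For the reference, I will retain glycine and follow it with a charged spacer of about ten residues, which should improve cutting and may preserve the acceptor too. I will compare constructs at one subsaturating dose, looking for R near zero, little scatter, and a calibrated donor-to-acceptor ratio near one. The spacer changes the fragment, so its half-life belongs to that new product. Support for its protective effect is limited, and I will verify stability directly.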